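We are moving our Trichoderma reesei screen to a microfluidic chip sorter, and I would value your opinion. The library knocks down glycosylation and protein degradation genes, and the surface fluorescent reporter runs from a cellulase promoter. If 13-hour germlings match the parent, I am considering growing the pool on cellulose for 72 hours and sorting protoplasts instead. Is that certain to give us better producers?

A screen sees only differences that exist when it samples, whichever sorter you use. Germlings from such a library can look parental despite including hypersecretors, so stopping there could waste it. But no, your plan is not certain to succeed. Late protoplasts can stay fluorescent and reveal brighter cells, yet some of those won't produce more, and an advantage over random picking is unproven. Go ahead, gate for size, and compare about 20 bright and 20 random clones in flasks against a marker-matched parent. Adopt the sort routinely only if brightness predicts secretion.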